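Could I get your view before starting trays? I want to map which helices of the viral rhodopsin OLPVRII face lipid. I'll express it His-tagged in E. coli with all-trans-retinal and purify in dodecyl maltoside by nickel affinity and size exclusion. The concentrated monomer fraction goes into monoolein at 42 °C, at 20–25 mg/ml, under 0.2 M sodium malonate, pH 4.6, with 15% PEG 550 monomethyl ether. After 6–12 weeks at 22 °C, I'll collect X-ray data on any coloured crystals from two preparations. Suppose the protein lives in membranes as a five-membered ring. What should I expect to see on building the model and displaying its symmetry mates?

The main question is whether protein collected as a monomer can rebuild its ring, or whether the lattice will trap some other assembly. At roughly 26 kDa, 20–25 mg/ml is just under 1 mM. A typical mixture of two parts protein solution to three parts monoolein gives roughly 0.35 mM protein against 1.7 M lipid, or 5,000 lipids per subunit. Neighbours then lie about 30 nm apart in a continuous bilayer. Even with diffusion as slow as 0.1 μm² per second, they meet well within a second, whereas crystals grow over weeks. Assembly has ample time to precede nucleation, and the extensive interfaces of a native ring should outcompete incidental crystal contacts.

Carried-over detergent could keep the subunits apart. However, roughly 100–200 dodecyl maltoside molecules per subunit amount to only 2–4 mol% of the lipid. Disrupting the cubic phase would probably take several times more, so this matters only if free micelles are heavily concentrated with the protein.

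Acidity could also weaken the interfaces, since some rhodopsin pentamers dissociate at low pH. That requires assembly to depend strongly on a group that titrates between neutrality and pH 4.6. Nothing given points to such a switch here, and crowding in the bilayer favours association, so it remains the less likely outcome.

The model should therefore show a five-membered ring of seven-helix, retinal-bound subunits around a central axis normal to the membrane, probably packed in stacked layers. Because a crystal lattice cannot have fivefold symmetry, that axis will be non-crystallographic: expect five chains, or a multiple of five, in the asymmetric unit. Once those chains are grouped together, symmetry mates will show neighbouring pentamers. Lipid exposure should be mapped on one intact ring, excluding subunit interfaces and treating the central pore separately, while counting membrane-embedded surfaces that merely touch neighbouring rings as lipid-facing. The trays can go ahead as planned.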